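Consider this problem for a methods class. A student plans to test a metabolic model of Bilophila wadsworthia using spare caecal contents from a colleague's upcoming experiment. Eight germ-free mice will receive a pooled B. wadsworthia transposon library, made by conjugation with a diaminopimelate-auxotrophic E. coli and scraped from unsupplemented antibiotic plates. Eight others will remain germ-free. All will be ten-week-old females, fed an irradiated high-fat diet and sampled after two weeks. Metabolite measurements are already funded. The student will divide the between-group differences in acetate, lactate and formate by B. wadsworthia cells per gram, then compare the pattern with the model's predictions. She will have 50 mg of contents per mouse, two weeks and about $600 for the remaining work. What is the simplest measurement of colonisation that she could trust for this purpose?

What would I reach for first? Species-specific qPCR, which avoids culturing a fastidious anaerobe and works on frozen contents.

Is 50 mg enough? Assuming a modest 10⁷ cells per gram, 0.05 g holds 5 × 10⁵, and using a fiftieth of the extract gives 10⁴ genomes per reaction. Tenfold losses would not matter. Could transposons disrupt the target? Only in a negligible share of a diverse pool.

What does her division assume, though? It credits the whole metabolite difference to Bilophila. A counting error scales all three metabolites equally and preserves their pattern. A second organism could change that pattern while remaining invisible to specific qPCR, and E. coli makes acetate, lactate and formate.

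Doesn't the auxotrophy exclude that? It should stop the donor growing, but scraping collects everything on the plate, potentially including cross-fed donors, rare escapers or resistant contaminants. Donors that still need diaminopimelate should fade, whereas anything independent enters an empty gut. The controls never receive the inoculum, so they cannot reveal this.

Could a trace become important in time? Growing from 100 cells to 10⁹ takes log₂(10⁷), or about 23 doublings. At an assumed three hours per net doubling, that is 23 × 3 = 69 hours. Four times slower still fits within two weeks, so initial rarity is no protection.

Can she afford to look? Assuming $30 per sample, 16S sequencing of eight colonised mice, one control pool and an extraction blank costs 10 × $30 = $300, leaving half her budget for extraction and qPCR. That is tight and depends on local prices, although pooling the colonised samples would cut the cost.

What would I trust, then? One weighed extraction per mouse, single-copy Bilophila qPCR against a genomic standard, and rapid-turnaround 16S sequencing of the same DNA. I expect Bilophila to colonise, but am only moderately confident that it will be alone. If another organism is substantial, she should not interpret those differences as Bilophila's per-cell metabolism.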